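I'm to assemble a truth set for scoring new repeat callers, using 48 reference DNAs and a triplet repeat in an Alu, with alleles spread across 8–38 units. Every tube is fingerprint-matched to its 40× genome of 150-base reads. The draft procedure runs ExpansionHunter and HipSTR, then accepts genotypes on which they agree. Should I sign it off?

Sample swaps are the classic threat to a reference panel, but the fingerprints cover that. My concern is that both programs draw on the same reads, which are not much longer than the biggest alleles. Complete views of a target grow rare as it approaches the read's length, and a second analysis can't supply views that were never collected.

That is the likely explanation for each caller being able to disagree with long-read amplicons in most carriers of longer normal alleles at an Alu-embedded repeat. Demanding agreement would discard many of those carriers, and any shared mistake would become the official answer. A better caller could then lose marks for finding a real allele.

I'll rewrite the procedure so that the genomes provide SNP haplotypes and all 48 DNAs undergo long-range PCR from unique flanks. Each gets about 3,000 nanopore reads through the repeat, called in TRGT with fixed boundaries. That still isn't truth. Basecalling mode can move counts by a couple of units at another repeat with older chemistry, and I don't know the offset here. I'll specify one model for the whole panel, and withhold the benchmark until a subset covering short and long alleles has been checked by capillary fragment analysis.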